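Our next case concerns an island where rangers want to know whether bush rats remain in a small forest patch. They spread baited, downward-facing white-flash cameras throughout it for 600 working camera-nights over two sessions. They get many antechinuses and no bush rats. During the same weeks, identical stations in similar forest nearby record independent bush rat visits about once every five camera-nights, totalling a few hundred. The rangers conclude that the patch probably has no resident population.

When should a blank like this worry us? It should when the target seldom comes to the equipment, however many other animals do. Julia Creek dunnarts can turn up on such cameras about a tenth as often per night as in box traps. That pattern is not consistent across labs or species, so you check your own animal with your own setup at occupied sites.

Here the neighbouring forest has already answered the question. Bush rats readily visit identical stations, in the same season and habitat, at a rate p of about 0.2 per night. With hundreds of events, uncertainty in the count is small.

The chance of at least one detection in n nights is P = 1 − (1 − p)^n, and for 600 nights that is effectively 100%. Repeat visitors and patchiness make the formula optimistic, but even a tenfold lower rate leaves P above 99.9%, and the rangers covered the whole patch twice.

So their reading stands. They should report the result with P, conclude that a resident population is very unlikely, and carry on using their cameras.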